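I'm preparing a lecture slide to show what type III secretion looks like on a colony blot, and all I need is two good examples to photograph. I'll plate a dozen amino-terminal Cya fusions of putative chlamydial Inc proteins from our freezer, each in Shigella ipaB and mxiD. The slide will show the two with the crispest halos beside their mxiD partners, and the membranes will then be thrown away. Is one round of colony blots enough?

Yes, provided it gives you two that photograph well. A halo around the ipaB colony, with none around its mxiD partner, is sufficient to say that the fusion carries a signal.

Colony blots cause trouble when someone uses them to declare that an Inc amino terminus lacks a signal. Most of the fusions that leave no halo are nonetheless secreted in broth, so that claim requires a liquid assay. Your slide shows two positives and says nothing about the other ten. Overlooking a secreted fusion among them costs you nothing.

Grow the two strains for each construct side by side overnight, in contact with PVDF, and probe the membrane for Cya. Pick the two sharpest ipaB-only halos and image each with its partner at the same exposure. Label ipaB as constitutively secreting and mxiD as secretion-deficient, so that the audience can see why the difference matters. Caption the pictures as chlamydial signals recognized by the Shigella type III apparatus, and put them on your slide.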